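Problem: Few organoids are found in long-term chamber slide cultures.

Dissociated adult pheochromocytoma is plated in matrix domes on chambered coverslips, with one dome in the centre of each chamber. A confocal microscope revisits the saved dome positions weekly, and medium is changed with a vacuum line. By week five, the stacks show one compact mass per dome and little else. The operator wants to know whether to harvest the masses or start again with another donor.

Likely cause: The saved positions may exclude the organoids. Cells from these tumours can leave the matrix and form organoids outside it from around the second week. Cells remaining inside can form a network that shrinks into one dense cluster by about the fourth. That cluster is easily taken for a giant organoid, while suction may remove loose organoids unnoticed.

Remedy: Examine the entire chamber before harvesting or discarding anything.

1. Replace the saved positions with a 4× tile scan reaching every wall and corner, covering both the floor and the gel's depth. Repeat it weekly, and start at plating in future. Overlay the original dome outline and inspect structures at 10× or 20×.
2. Review the earlier stacks. A web that drew together points to a contracted cluster.
3. Stop using the vacuum line. Locate attached and floating organoids before feeding, draw off medium gently with a hand pipette from a clear area, and inspect what you remove.
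4. Record separate totals for outside organoids, organoid-like structures in the gel, and dense clusters. Hold the size threshold constant across donors, and exclude aggregates seen in baseline images. Express yield per viable cell plated, with location and day, and without the clusters. Flag outside counts that lack a baseline image.
5. When harvesting, retain the medium and rinse the surrounding glass before dissolving the dome. Store clusters separately, as their role is unknown and similar markers do not make them equivalent to organoids.
6. Image the empty chamber and check recovery against the final count.

If little is found, continue culturing, because first passage can take five to nine weeks. Check identity against the original tissue with synaptophysin, chromogranin A, SOX10 and nestin.

Limits: This pattern has been described only narrowly, and the loss from dome-only work is unmeasured. Glass chambers may behave differently, so narrow the field only when your full scans justify it.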